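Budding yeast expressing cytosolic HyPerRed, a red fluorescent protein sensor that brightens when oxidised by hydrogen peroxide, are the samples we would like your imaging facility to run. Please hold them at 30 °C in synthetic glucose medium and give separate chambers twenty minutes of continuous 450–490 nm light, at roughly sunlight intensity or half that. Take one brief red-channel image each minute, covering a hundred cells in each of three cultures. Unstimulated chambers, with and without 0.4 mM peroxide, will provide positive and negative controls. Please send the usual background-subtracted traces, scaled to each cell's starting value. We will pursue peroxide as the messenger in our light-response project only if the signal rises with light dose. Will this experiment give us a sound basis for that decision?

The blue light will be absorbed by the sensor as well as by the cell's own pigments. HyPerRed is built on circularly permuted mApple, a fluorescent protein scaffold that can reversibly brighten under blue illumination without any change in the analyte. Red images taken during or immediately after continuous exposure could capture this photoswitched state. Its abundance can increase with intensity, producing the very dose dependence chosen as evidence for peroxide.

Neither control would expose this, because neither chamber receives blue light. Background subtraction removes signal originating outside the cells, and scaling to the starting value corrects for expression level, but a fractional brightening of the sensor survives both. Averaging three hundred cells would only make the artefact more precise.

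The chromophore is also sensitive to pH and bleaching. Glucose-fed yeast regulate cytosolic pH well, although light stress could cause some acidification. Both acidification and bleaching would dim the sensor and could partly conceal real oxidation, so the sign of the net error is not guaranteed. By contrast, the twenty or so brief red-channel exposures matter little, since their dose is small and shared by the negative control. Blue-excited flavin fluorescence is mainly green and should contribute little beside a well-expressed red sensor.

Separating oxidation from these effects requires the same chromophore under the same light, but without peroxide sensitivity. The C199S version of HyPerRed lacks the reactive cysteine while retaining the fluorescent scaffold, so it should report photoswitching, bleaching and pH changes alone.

How that reference is used matters, because the decision rule demands a rise. Could twenty uninterrupted minutes of blue light prevent one altogether? Oxidation can brighten the sensor only up to a ceiling, whereas bleaching keeps accumulating, so it is possible, although the design gives no rates from which to predict it.

Limited experimental evidence on HyPerRed in yeast fills that gap. At these intensities fading generally outweighs any brightening, giving a brief plateau followed by a decline that steepens with intensity. Real peroxide production appears only as the active sensor fading less than the inactive one. The uncorrected traces could therefore rank the doses backwards.

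The proposed experiment is not a sound basis for the decision, and would probably reject peroxide even if it were produced. Include C199S cells at each intensity with identical timing, and divide the baseline-scaled sensor values by their average at every time point. A ratio that climbs above one with dose would support pursuing peroxide, on the assumption that both probes bleach alike.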